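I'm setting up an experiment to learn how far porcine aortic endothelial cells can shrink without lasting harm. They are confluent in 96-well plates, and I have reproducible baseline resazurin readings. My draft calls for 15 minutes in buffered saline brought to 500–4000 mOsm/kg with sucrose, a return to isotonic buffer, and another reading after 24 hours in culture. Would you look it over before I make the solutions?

Add an NaCl series to the same plates, matching buffer, timing and osmolality. Although sugar avoids extra ions, it can be harsher on endothelial monolayers at the same nominal strength. Alone, it may understate shrinkage tolerance, while salt alone may overstate safety in sugar.

For 1500 mOsm/kg, supplement your saline with about 375 g sucrose or 38 g NaCl per kilogram of water, then verify by osmometry. Set your limit before the worse curve declines appreciably. Findings elsewhere are mixed, so let your plates show which solute, if either, is harsher.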